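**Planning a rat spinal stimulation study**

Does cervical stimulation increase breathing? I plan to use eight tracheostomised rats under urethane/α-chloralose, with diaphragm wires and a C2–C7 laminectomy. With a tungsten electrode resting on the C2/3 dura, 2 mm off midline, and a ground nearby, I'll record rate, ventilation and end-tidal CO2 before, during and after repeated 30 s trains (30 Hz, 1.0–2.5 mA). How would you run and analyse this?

Each rat can serve as its own control, since 30 s trains are brief compared with anaesthetic drift. Pulses this close to the diaphragm's motor pool will contaminate the EMG and may evoke direct contractions, but 30 Hz is far above a breathing rhythm of roughly 1–2 Hz. Counting breaths from tracheal airflow, checked against artefact-blanked EMG, keeps them distinct.

Hold temperature and anaesthetic depth steady, and monitor blood pressure. Deliver 1.0, 1.5, 2.0 and 2.5 mA and zero-current shams in random order, about three times each, allowing several minutes for breathing and CO2 to recover.

For each trial, measure rate, tidal volume, minute ventilation and end-tidal CO2 over the preceding 30 s, the train and successive recovery windows. Choose change in rate as the primary outcome beforehand. Average repeats within each rat, so that n is eight, and fit current and period in a mixed model with rat as a random effect.

Conclude that stimulation increases breathing if rate and minute ventilation rise more than in sham trials, with falling end-tidal CO2 supporting a real gain in alveolar ventilation.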